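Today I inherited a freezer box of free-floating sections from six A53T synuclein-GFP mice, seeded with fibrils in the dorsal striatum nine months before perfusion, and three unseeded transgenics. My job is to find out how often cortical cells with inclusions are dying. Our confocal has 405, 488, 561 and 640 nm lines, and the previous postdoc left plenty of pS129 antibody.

My instinct is to confirm each inclusion with that antibody, but a few inclusions lack pS129, and those often come with pyknotic nuclei. If their share is q, with pyknosis rates a in negatives and b in positives, the overall rate is qa + (1 − q)b. Insisting on confirmation gives me only b. The link is qualitative, so I must measure all three.

I'll put DAPI at 405, GFP at 488, alternating NeuN, GFAP and Iba1 at 561, and pS129 at 640. With far-red hidden, I'll choose fields and outline intense, compact or flame-shaped GFP, using the unseeded tissue to threshold out diffuse signal and presynaptic puncta. After matching inclusions to nuclei in 3D, I'll score pyknosis and markers independently, discarding no cell for missing a stain.

Each mouse gets a pyknotic fraction, overall and by pS129 and cell type. Astrocytes greatly outlast affected neurons and may predominate, though striatal seeding reaches cortex slowly, so I'll pilot that first. Spare sections go to anti-GFP to exclude autofluorescence, ubiquitin to support aggregation and TUNEL to support death.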